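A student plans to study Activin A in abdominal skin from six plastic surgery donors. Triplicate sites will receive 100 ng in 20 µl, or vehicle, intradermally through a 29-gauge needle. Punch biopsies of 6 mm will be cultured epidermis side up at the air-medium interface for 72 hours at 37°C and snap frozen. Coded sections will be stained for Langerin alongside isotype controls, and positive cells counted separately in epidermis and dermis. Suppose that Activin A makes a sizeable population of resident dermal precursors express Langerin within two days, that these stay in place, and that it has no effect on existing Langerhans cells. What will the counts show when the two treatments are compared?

The counts will reflect newly induced cells plus whatever the handling does to existing ones. The needle wounds the skin, the fluid stretches the dermis, and punching and culture release inflammatory signals. Some Langerhans cells will consequently leave the epidermis and pass through the dermis over 72 hours. However, vehicle sites receive the same injury, volume and buffer, and Activin A is assumed not to affect these cells. Migration therefore adds a similar background to both groups. It could reduce the fold difference, but would hide the effect only if its variation rivalled a sizeable induced population, which is unlikely in comparisons within each donor.

The syringe and tube can also adsorb protein, while diffusion into the tissue and medium dilutes it. The injected concentration is 5 µg/ml, however, and even spreading the dose through roughly 100 µl of tissue leaves about 1 µg/ml, well above usual active concentrations. Losses would have to be nearly complete to matter. Culture at the air-medium interface sustains skin over this period, and freezing preserves Langerin staining in both groups.

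The Activin A biopsies should show clearly more Langerin-positive cells in the dermis, with about the same epidermal counts as vehicle. Induction within two days falls comfortably before harvest, and the new cells remain where they formed. Epidermal counts may be below those of fresh skin in both groups, and vehicle dermis will probably contain some positive cells, but the dermal excess will reflect the effect of Activin A.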